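How can a working gene look dead? Some fission yeast genes favor their own inheritance by poisoning spores that lack them. But a laboratory stock can acquire an antidote, probably by copying part of that gene into a relative. Cross those stocks and the bias fades. Generally, a negative result can belong to the background in which you looked.

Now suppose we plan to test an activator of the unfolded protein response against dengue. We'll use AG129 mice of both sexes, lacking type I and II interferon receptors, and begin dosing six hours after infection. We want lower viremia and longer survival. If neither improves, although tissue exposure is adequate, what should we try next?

Again, one stock gets to say whether something works, and its peculiarities can silence a real activity. Our drug corresponds to the yeast gene, and the receptor deletions to the antidote. We might therefore abandon an effective treatment. Notice that the yeast has gained something, while the mice have lost something. Nor can we simply swap stocks, because ordinary mice clear dengue rapidly.

So we go to their cells. A drug that acts on the host may depend on interferon signaling, however unrelated protein folding sounds, although that dependence isn't proven. Grow bone marrow macrophages from AG129 and wild-type mice. Give each vehicle or a nontoxic dose, and compare the fall in viral titer within each genotype. If both respond, take the animal failure more seriously. If only wild-type cells respond, hold your decision and seek efficacy in interferon-competent cells.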